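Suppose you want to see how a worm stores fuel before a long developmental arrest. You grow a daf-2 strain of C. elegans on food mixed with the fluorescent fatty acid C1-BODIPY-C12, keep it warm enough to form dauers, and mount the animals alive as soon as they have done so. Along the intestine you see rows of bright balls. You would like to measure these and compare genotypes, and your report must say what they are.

Most of them are lipid droplets. That may surprise anyone trained on late non-dauer larvae, where this dye lights up gut granules strongly and droplets only faintly. Apply that experience to a new daf-2 dauer and you will misname most of the signal, or delete it during segmentation. Why the difference? Larvae pack triglyceride into enlarged droplets before dauer, which could explain it, but that mechanism has not been tested.

So begin by knowing your stage. Give the dye from L1, since a dauer will not feed. Move the L1s to 25°C and count about 48 hours to dauer day 0. Sample every genotype on the same schedule, because droplets are largest at around 32 hours and a timing difference can pass for a phenotype.

Now comes the essential control. Take away the gut granules genetically, by putting a mutation such as glo-4 into the same background, and image at the same stage with the same dye and settings. Are the balls still there? Then granules account for little of the signal. Have they gone? Then they were probably granules, and you should switch to fixed staining to measure droplets.

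Next, ask whether they behave like droplets. Fixed BODIPY or Oil Red O should reproduce both the pattern and any size differences between genotypes. With the red dye, CGI-58::GFP should sit at their surface. Trust ATGL-1::GFP less, as it comes off droplets when CGI-58 is missing. After ultracentrifugation of a lysate, the labelled structures should float with the triglyceride.

Finally, write "C1-BODIPY-C12-labelled lipid droplets", and give the stage and labelling method. The support is limited and qualitative, so say "most" and offer no percentage. Test again if you use older dauers, induce them by starvation or pheromone, or feed another dye such as Nile Red. Back in L4s or adults, keep suspecting granules.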